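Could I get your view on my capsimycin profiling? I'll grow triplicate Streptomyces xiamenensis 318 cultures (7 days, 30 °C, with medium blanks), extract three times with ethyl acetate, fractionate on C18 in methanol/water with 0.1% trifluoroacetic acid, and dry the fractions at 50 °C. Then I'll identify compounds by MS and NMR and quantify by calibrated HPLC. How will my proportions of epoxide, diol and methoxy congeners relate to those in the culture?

Your profile will probably understate the epoxide and overstate the diol and methoxy congeners, and the methoxy compounds could be entirely products of the work-up.

I'm thinking about what an epoxide meets in those fractions. At 0.1%, TFA gives a pH of roughly 2, and the compound then sits in acidic methanol and water at 50 °C while it dries. Those are conditions for ring opening, with water giving the diol and methanol giving the methoxy alcohol, exactly the congeners you want to compare. How far it goes depends on this epoxide's reactivity and the drying time, so I can't put a number on it.

Would your controls reveal it? The medium blanks contain no epoxide, the triplicates share the same chemistry, and MS, NMR and calibration will faithfully describe whatever ends up in the vial.

I'd quantify a fresh extract by LC-MS in neutral acetonitrile/water, keeping it cool and free of methanol. Then I'd put purified epoxide through your original procedure to see how much converts, before calling either derivative a bacterial product.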